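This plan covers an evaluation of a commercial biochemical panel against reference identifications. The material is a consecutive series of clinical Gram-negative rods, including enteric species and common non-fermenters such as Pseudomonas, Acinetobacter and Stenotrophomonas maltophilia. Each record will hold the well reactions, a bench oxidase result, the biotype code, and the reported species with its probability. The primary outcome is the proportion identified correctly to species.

Each biotype code comes from two sources: the panel supplies the well reactions, and the operator supplies oxidase. S. maltophilia is usually oxidase negative, but its reading can depend on the product. One positive entry can turn it into another non-fermenter even when every well is right. Passing the usual controls does not exclude this, because their reactions are clear-cut.

1. Before starting, we will obtain oxidase products from two manufacturers.
2. Most importantly, we will try both on ten or more confirmed S. maltophilia from outside the series, alongside Pseudomonas aeruginosa and Escherichia coli. One strain could easily miss the problem. Both products will be tested from the same overnight blood agar culture, each at its specified reading time.
3. We will prefer the product that reads S. maltophilia as negative while detecting positive controls, and save any discordant isolate for checking new lots.
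4. If we must use a product that gives unexpected positives, all its positives will be confirmed with the other, which preserves blinding. Repeating the same product would repeat its bias.
5. Both readings will be recorded, and the better-verified product, designated in advance, will determine the entry. The reference name will never determine it. Positives on both products will stand, since some strains really are positive.
6. For misidentified non-fermenters, we will check oxidase with the second product before repeating any panel, then recalculate with the wells unchanged. Recovery of the correct species at high probability, at least 85% on MicroScan, points to the oxidase step.
7. We will report products, lots and accuracy before and after retesting, separating oxidase errors from panel errors.

The accuracy lost equals the species' share of the series multiplied by its oxidase-driven misidentification rate. Evidence for the effect is limited and these precautions are unvalidated, so we will also measure our own disagreement rate.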